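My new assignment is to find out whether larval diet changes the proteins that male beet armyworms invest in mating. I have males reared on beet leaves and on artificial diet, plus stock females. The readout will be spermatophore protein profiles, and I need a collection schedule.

Above all, I should ease each female away five minutes into copulation and let the male finish his spermatophore alone, as this species can. If I dissected females, differences in their secretions could pass for differences in male investment.

Completion time and success rate aren't established, so I'll pilot both diets, judging completeness against natural spermatophores. I'll snap-freeze finished ones after the same brief delay and extract with protease inhibitors. Cleavage continues without her, apparently by his proteases, so uneven waiting could mimic a diet effect.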